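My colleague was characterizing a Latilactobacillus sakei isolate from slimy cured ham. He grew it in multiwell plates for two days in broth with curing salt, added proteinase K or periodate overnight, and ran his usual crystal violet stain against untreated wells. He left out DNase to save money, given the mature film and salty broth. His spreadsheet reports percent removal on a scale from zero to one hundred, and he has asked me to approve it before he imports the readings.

The spreadsheet needs changing because it cannot show an increase. Both reagents he used can make an established film stain more heavily. One possible reason is that trimming proteins or sugars lets more dye into a layer that remains stuck down. Recording that as zero removal would hide a real response.

He should report (treated absorbance − its blank)/(buffer control absorbance − its blank), without a cap, and test for departures on either side of one. Untreated wells are inadequate controls if the stocks contain other ingredients, particularly dye-binding SDS.

He should also repeat the assay with DNase. Neither two days of growth nor salty spent broth rules out a DNA scaffold that the enzyme can cut. This rests on limited evidence in lactic acid bacteria, so he needs to test his isolate and, if nothing changes, check that DNase digests added DNA in that broth.

The repeat should include wells stained at dosing, photographs before elution and attached cell counts. Stronger color without additional cells would suggest changed dye binding. It would not show that protein or polysaccharide is absent.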